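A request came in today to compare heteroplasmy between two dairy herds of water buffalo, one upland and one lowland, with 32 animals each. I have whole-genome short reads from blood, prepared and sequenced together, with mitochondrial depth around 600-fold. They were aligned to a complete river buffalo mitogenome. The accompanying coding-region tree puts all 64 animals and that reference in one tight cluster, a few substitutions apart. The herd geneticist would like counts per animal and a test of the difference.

First I should decide whether one reference will do. Trouble arises when some animals belong to a deep maternal lineage distant from the reference, as swamp buffalo would here. Their mixed-site counts can be inflated despite good depth and strict thresholds, and they need remapping to a sequence from their own lineage. But the tree puts both herds and the reference in the same tight cluster. These animals already have a matched reference, so I'll use the alignments as they are.

1. I'll remove duplicates and keep properly paired primary alignments with mapping quality above 30.
2. I'll pile up the coding positions using bases of quality 20 or better. Any position with fewer than five reads will be recorded as missing.
3. I'll call a position mixed when its minor allele makes up at least 0.15 of the reads, then total the mixed and missing positions for each buffalo.
4. For each of those totals, I'll set the exclusion limit at the upper quartile plus 1.5 times the interquartile range. With one lineage, I can derive the limits from all the animals together.
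5. I'll look at any animal over a limit for signs of poor coverage or contamination, such as minor alleles that match another sample's haplotype.
6. I'll compare mixed-site counts between the herds with a Wilcoxon rank-sum test that allows for ties. Since heteroplasmy is the outcome, I'll give the geneticist the counts and the test both before and after exclusions.

My report will carry the ordinary caution that some calls could come from nuclear copies of mitochondrial DNA or from contamination, since none has been independently confirmed. If the herds differ, I have no reason to attribute that to distance from the reference.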